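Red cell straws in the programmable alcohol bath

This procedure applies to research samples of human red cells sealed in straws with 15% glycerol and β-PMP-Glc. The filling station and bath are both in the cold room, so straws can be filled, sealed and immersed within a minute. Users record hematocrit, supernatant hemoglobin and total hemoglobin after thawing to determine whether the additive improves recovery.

Cold-room filling leaves the cells no warm contact with the additive. Without that contact, expect recovery 10–20 percentage points worse than with glycerol alone.

1. **Mix outside the cold room, using room-temperature materials, and wait 10 minutes.** This determines whether the glucoside helps or harms. Stagger samples to keep exposure equal.
2. On first use, compare 0, 5, 10 and 30 minutes, warm and cold, with matching glycerol-only straws. Support for the timing is sparse, and straws may shift it.
3. Begin at 110 mM and titrate both ways. A half dose can reduce survival below control.
4. Seed ice at −5°C, wait five minutes, and ramp at 1°C/min to −40 or −50°C before moving to −80°C. Earlier removal can conceal the benefit.
5. Thaw at 37°C and compute percent integrity as 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin]. Select conditions on this value, because unfrozen cells do not reveal the harm.
6. Assay methemoglobin, because an intact membrane does not rule out oxidation.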